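An air pocket in a resin section can appear on a gas detector's map just as a radioactive grain does, probably because charge accumulates and discharges there. Timing helps expose it: the pocket's signal climbs for hours, whereas a long-lived source stays level.

Plant geminiviruses present a related difficulty. Their particles consist of two fused shells, but mutants unable to build the junction still yield pairs, probably tethered by DNA. Only a straight, full-width seam marks the real article. In each case, counting by general form overstates the object sought.

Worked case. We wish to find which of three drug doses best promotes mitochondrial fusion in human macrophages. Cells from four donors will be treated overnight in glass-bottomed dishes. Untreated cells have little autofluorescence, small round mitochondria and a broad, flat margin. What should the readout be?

Any readout based on a boundary will confuse things that are joined with things that merely touch. Confocal microscopy blurs gaps below roughly 200–250 nm, so adjacent fragments can imitate a tubule, as paired shells imitate a complete particle. Form factor, perimeter²/(4π × area), rises from about 1 in either event. We might thus select the dose that causes most fission. As with the air pocket, a second kind of measurement is needed.

That measurement is size. Round mitochondria can gain form factor while fragmenting, probably by budding, though whether this drug does that is unknown. Prepare electron microscopy samples at the confocal time point, and measure the greatest span of 100–150 profiles for each dose and the control. Favour doses giving longer profiles and continuous tubules, and reject those giving smaller profiles, however high they score. Call the result elongation unless live imaging demonstrates more frequent fusion.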